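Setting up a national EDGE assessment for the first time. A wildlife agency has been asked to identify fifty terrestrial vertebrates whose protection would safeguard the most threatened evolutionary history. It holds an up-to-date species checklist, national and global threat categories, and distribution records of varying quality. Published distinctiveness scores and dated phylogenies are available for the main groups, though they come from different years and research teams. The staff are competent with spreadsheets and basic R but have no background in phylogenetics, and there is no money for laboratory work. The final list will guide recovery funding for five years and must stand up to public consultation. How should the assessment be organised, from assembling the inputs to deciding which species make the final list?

I'd build the list from published global EDGE2 scores, then apply national criteria agreed before anyone sees the ranking. This needs no tree building, just a few days of review by a phylogeneticist.

- Reconcile the checklist with the score and Red List names, keeping native species with regular populations and logging splits and lumps.
- Take scores from one release where possible, starting with ZSL's EDGE programme. Don't mix original EDGE with EDGE2, or recalculate on nationally pruned trees, which inflates species whose relatives live abroad.
- Flag missing species and any scores imputed from relatives' values, which can run high or low depending on the method. This may not affect every group, so have the phylogeneticist check plausible contenders, including low scorers, against complete dated trees or published divergence dates. List those without evidence either way as unresolved.
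- Update changed threat categories using the EDGE2 protocol (Gumbs and colleagues, 2023).
- Rank on global risk, since that reflects history the world could lose. Use national categories instead only if the mandate is preventing national losses.
- Take the top 80 or so threatened species and have specialists confirm presence, the country's share of the range and feasible actions. Use distribution records for this screening only.
- Rerank using the score uncertainty, alternative published scores and national categories. Accept species that stay in the top fifty, and settle the rest by national responsibility, feasibility and whether a close relative is already included.

Avoid quotas by group, but check whether one source's older dates are driving the ranking. Put distinct Data Deficient species on a separate survey list. For consultation, publish the data, script, ten reserves and reasons for every override, and schedule a midterm review.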